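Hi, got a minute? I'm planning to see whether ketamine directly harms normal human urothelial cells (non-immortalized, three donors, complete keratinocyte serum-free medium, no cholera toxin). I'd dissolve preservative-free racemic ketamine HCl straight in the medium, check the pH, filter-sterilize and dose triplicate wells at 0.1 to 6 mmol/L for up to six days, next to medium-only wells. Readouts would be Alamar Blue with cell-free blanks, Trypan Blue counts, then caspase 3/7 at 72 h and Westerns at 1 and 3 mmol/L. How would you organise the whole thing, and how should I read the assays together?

The first consideration is whether dosing changes anything besides ketamine exposure. The hydrochloride gives two particles per molecule, so 6 mmol/L adds about 12 mOsm/kg to roughly 300, or 4%. At 1 and 3 mmol/L, it adds only 2 and 6. Osmotic injury generally requires increases of many tens to hundreds, so medium-only controls are adequate. Acidification is also plausible, but buffering and the planned pH check cover it, provided the medium is equilibrated with CO2.

Interpretation needs more care because Alamar Blue reflects both cell number and metabolism. A lower signal could mean arrest, metabolic suppression or death, which the other assays can separate.

The plan can proceed as designed. Seed each donor at similar passage and low enough density for controls to keep growing. Run 0.1, 0.3, 1, 2, 3 and 6 mmol/L, renewing all media every two to three days, with readings on days 0, 1, 3 and 6. Count sister wells, including floating cells, and fit each donor separately. Then measure caspase activity per viable cell at 72 hours, alongside Westerns for cleaved PARP and caspases 3 and 9, with staurosporine as a positive control.

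Fewer cells with preserved viability and no cleavage indicate growth arrest. Alamar Blue falling more than counts suggests metabolic suppression. Counts below baseline with Trypan uptake indicate death, with caspase activation and PARP cleavage identifying apoptosis. Dose-dependent injury across donors would support direct ketamine toxicity.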